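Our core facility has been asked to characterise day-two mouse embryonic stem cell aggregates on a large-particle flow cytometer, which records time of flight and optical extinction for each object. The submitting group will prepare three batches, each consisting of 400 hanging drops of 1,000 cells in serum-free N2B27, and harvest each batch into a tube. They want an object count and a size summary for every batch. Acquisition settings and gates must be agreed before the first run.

The gates must be based on what the drops contain before harvest. In N2B27, a drop of this many cells usually produces multiple aggregates of differing sizes. Single aggregates are expected from drops with serum and LIF, or from N2B27 in round-bottomed wells, but neither matches these samples. A gate built around 400 large events would reject real aggregates and make the remainder look misleadingly uniform.

1. **Inspect the source.** Shortly before harvest, photograph about ten undisturbed drops per batch. Count and measure every aggregate, and call the mean count per drop k. This step matters most, because pooling erases that information.

2. **Predict the events.** Calculate 400 × k × the fraction recovered, allowing for any portion of the tube left unsampled. Estimate recovery by harvesting the photographed drops separately and recounting their contents.

3. **Anticipate the scale.** Mean starting cells per aggregate cannot exceed 1,000/k. Equal spheres would have k^(-1/3) times the diameter of a single whole-drop aggregate, or 63% if k were four. Actual sizes will scatter around this guide.

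4. **Set acquisition.** Calibrate time of flight against size standards. Place the trigger threshold and debris gate below the smallest aggregates in the photographs, and dispense some borderline events for inspection under a microscope.

5. **Run promptly.** Keep the suspension gently mixed, because aggregates left in contact can fuse.

6. **Reconcile the totals.** If events fall far below the prediction, examine transfer losses, fusion and gating. A total near 400 does not validate the run.

7. **Report the whole population.** Supply the counts per drop, gated totals, gate positions and full size histograms.

Support for this behaviour is limited and descriptive, so no standard value of k will be assumed. Any change of cell line, medium or additive will require fresh photographs.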